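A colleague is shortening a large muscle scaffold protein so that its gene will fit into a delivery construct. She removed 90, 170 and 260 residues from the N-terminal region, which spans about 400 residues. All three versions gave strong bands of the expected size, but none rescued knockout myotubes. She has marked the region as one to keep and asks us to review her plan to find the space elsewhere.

Most people would move straight on to trimming the other end, but that could forfeit the largest saving available. All three cuts leave part of the N-terminal region attached. Such a remnant can misfold, misdirect the protein or inhibit it, even when the band looks normal. The failures may share this one cause, and a longer deletion could work.

Before redesigning, she should remove the entire region. She can estimate its boundary from predicted structure and conservation, then try several nearby starts, such as residues 390, 405 and 420. She should also test the N-terminal portion alone. Rescue should be scored as a percentage of wild type, in an assay that distinguishes weak activity from empty vector, and any recovery should be confirmed with independent clones.

If the remainder works, the region is dispensable in myotubes, and she can weigh the space saved against any activity lost. It may still matter in animals. If every complete deletion fails despite normal abundance and retained partner binding, she has much better grounds for keeping it.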